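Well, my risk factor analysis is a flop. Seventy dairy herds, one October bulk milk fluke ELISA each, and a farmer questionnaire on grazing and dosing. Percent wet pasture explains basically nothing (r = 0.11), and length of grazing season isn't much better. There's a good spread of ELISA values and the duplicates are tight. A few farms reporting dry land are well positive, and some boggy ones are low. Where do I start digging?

Start with what "wet pasture" is measuring. My best bet is that it misses actual contact with mud snail habitat. One poached spring, ditch edge or leaking trough can infect a dry farm, while acid peat or ungrazed bog may contribute little.

The cows may also have been infected elsewhere, as heifers, while dry or before purchase, and the questionnaire may cover only the milking pasture. Untreated heifer infections can apparently keep many cows antibody positive for years, so bulk milk can be well positive on safe grazing.

Next comes treatment. Boggy farms may dose more, flattening the relationship, so split your plot by flukicide use, checking product, timing and age group. Do this first, since you already have the data.

Then ring the five most discordant farms in each direction, plus a few that fit, and go through a map of where every age group grazed, back to the current cows' heifer years. Walk the suspect fields, ideally without knowing the ELISA result. On dry positive farms, get antibody readings and faecal tests on about ten first lactation and ten older cows. Positives among freshly calved heifers point to the rearing ground. Readings that fall with age, with few eggs, suggest old infection, while consistently high readings with several older shedders suggest reinfection. Check by seeing whether negative cows convert over a season.

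Refit with accessible habitat (separately for heifers, dry cows and milkers), treatment and outside grazing, keeping ELISA continuous. With 70 herds, your r of 0.11 has a 95% interval of roughly -0.13 to 0.34, so a modest effect remains possible. If nothing sharpens, report that interval.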